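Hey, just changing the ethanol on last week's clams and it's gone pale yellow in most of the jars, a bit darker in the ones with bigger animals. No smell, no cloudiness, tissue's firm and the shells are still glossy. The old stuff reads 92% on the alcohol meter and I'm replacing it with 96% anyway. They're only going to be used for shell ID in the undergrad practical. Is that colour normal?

Yes, that's completely normal. Ethanol draws pigments and fats out of the soft tissue, especially in the first week or two, and bigger animals release more, which is why their jars are darker. Firm tissue, clear liquid and no smell all mean they're well preserved. The 92% reading is fine too, as water from the clams always dilutes the first batch a little.

Carry on with the change, keeping the animals fully covered with at least three times their own volume of ethanol. The fresh lot may yellow again, usually more faintly, but colour alone isn't a reason to replace it. You'd only need another change if a jar turned cloudy, smelled off or fell below about 70%. Otherwise, keep them tightly lidded somewhere cool and dark, and check the levels every few months.

Your 96% is fine for shell ID, although it does leave the tissue hard, and tightly closed clams can chip when students force them. If the class needs to see hinge teeth, muscle scars or the pallial sinus, open a few of each species beforehand by cutting the adductors with a scalpel, then remove the flesh and dry the valves in pairs. The scars are much easier to see on a dry shell.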